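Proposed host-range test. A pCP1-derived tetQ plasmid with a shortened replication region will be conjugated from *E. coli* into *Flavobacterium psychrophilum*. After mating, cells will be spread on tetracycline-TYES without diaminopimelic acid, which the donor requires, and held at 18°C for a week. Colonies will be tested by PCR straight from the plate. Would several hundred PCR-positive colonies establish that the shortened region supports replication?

Reviewer's comments. The claim rests on the mere appearance of colonies, with nothing to show what appears when the tested element is absent. If a selection lets some unaltered cells through, a dead construct and a working one can give the same picture.

That is a real possibility here. By days 6–7, *F. psychrophilum* can form hundreds of colonies on tetracycline-TYES even when the donor carries no plasmid. Why it does so remains unexplained. Starving the donor leaves these recipients untouched, and PCR can detect donor DNA lying on the agar. You might declare an essential stretch dispensable on a result that does not even demonstrate transfer. Gentamicin selection is cleaner, with true transconjugants in 3–4 days, so revise as follows.

1. Substitute aac(6′)-aph(2″) for the tetQ coding sequence in both shortened and full-length plasmids, retaining the expression signals.
2. Mate both alongside a plasmid-free donor, with equal cell numbers and one batch of 10 µg/mL gentamicin plates.
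3. Examine daily, picking while the plasmid-free plates are bare.
4. Restreak beside the parent, and claim replication only after extracting the intact plasmid.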